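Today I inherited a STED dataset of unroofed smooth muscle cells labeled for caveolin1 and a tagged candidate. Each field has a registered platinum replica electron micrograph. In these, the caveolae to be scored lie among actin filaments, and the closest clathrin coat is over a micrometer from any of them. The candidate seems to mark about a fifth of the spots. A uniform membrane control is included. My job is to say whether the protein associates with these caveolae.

Overlap appears whenever two labels lie closer together than the microscope can separate, whether they share a structure or occupy adjoining ones. That becomes a problem when caveolae border clathrin coats. Protein on the coat's rim then spills into the caveolar spot, and can beat both randomization and a membrane control. With occupancy as low as mine, that possibility would call for a clathrin channel.

But the spillover reaches only about 100–150 nm, and the micrographs put every coat more than a micrometer away. Clathrin cannot be supplying this signal, so the two channels I have will do.

I will detect the caveolin1 spots and count the fraction with above-background candidate signal within about 75 nm of the center. Then I will compare that with randomized positions in the same membrane regions and with the uniform marker. I will also check radial profiles and look at single spots, since an average dilutes a subset. If the signal follows caveolin1 and exceeds both controls, I will report association with a subset of these caveolae.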